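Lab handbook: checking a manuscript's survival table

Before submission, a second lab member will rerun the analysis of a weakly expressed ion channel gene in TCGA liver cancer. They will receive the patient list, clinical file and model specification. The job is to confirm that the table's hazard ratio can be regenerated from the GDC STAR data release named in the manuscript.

Pipeline choice matters when drawing conclusions about a gene's prognostic value. For weakly expressed LHFPL5, standard sources can reorder patients and change significance, although how widely this applies is unresolved. This job only asks whether a named release yields a stated number, so one model on that source is right.

1. Download the specified release and record its version. Another release or pipeline could introduce differences unrelated to the author's work.
2. Select the listed patients and use the supplied clinical file, because changes in membership or follow-up can move the estimate.
3. Apply the stated transformation and scaling, since these set the hazard ratio's units. Check whether the file is already logged so that you do not log it twice.
4. Fit one Cox model with the specified covariates, strata and handling of ties, as each can affect the coefficient.
5. Compare patient count, deaths, hazard ratio and confidence interval with the table. The counts help locate filtering errors.

Resolve any mismatch with the author, and sign off when the figures agree to rounding.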